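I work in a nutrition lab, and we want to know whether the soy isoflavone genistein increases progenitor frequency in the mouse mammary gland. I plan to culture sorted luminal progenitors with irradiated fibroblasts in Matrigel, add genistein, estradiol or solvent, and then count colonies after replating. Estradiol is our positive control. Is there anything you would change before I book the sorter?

I would keep fibroblasts for the colony plates only. In human cultures they raise progenitor frequency so much that an approximate doubling by estradiol becomes a marginal increase. If mouse cells behave similarly, genistein could look inactive even if it works.

Reports on human cells conflict, and these conditions are not established for mice. Start by testing estradiol against solvent with and without feeders, holding progenitors at 50,000 per 50 µL gel. Human cells persist alone at that density, but confirm that yours survive and retain their starting colony frequency.

Use phenol red-free materials. Allow one week with pituitary extract, then one week of treatment without it. If the pilot works, compare genistein, 10 nM estradiol and solvent in feeder-free gels, each with and without 500 nM fulvestrant. Score colonies per epithelial cell replated.

In spare gels given two days in charcoal-stripped serum, measure Pgr, Greb1, H19 and Esr1 after 24 hours of treatment. A seventh-day sample may help. Pgr ordinarily rises, but flat Pgr and Tff1 are insufficient grounds for abandoning a preparation.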